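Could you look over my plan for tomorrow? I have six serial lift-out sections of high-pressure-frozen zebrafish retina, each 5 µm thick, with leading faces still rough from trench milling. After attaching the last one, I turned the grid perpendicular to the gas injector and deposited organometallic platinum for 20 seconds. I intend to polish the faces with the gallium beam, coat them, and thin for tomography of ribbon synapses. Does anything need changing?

Polish the leading faces, just as you propose. Set the grid perpendicular to the ion beam and run a cleaning cross-section at 30 kV and 1 nA, with a depth setting near 4 µm.

Polishing followed by coating falls short when the beam enters through a bare, freshly cut top. Irregularities there probably become grooves in the face, which lead to a gappy coating and curtains. Your deposition came after all the cutting, with the tops facing the injector, so they are already protected and need no extra step.

Once the faces look smooth, return to about 10° and coat them for roughly 60 seconds. Thin with decreasing currents, from 1 nA down to 50 pA, and finish at 150–200 nm with 0.4–0.8° of overtilt.

Support for this sequence is qualitative, and experience differs between laboratories. On your first retina section, confirm that the top layer outlasts the polish, and later look by cryo-TEM for a solid platinum band with little streaking behind it.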